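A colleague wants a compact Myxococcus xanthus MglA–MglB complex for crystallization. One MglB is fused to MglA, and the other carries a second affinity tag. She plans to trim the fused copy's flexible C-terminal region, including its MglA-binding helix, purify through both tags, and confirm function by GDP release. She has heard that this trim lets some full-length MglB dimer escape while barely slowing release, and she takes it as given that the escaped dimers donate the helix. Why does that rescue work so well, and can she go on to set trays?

She has heard correctly about the behavior, but she is treating a hypothesis as its mechanism. This trim partly dismantles the complex, producing free full-length dimers and species of roughly twice the expected mass. Release remains almost normal, whereas hydrolysis, GDP association and GMPPNP exchange are clearly defective relative to the untrimmed fusion. Donation by escaped dimers is plausible, yet the release rate would look the same if the full-length subunit inside the surviving complexes were doing the work.

Either way, she would be putting a mixture into her drops on the strength of an assay that misses the damage.

The better candidate lacks the region only on the unfused MglB, a change that leaves the complex whole and active. She should keep it and the untrimmed fusion under assay conditions for one assay's duration, then run size exclusion with multiangle light scattering. Masses are needed because free dimer elutes where the intact complex does. I recommend moving the trim to the unfused subunit and setting trays with the peak of confirmed mass.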